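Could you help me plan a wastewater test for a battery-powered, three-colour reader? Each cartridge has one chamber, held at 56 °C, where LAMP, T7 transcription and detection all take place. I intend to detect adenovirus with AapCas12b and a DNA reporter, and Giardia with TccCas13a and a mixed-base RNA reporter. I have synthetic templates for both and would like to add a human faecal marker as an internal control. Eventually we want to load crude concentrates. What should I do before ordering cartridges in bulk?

First establish whether adenovirus alone lights the Giardia channel. Activated AapCas12b cuts many RNA reporters, including the mixed-base one, and your reader cannot tell which enzyme made the cut. Results vary between labs, and your chamber may show false Giardia positives.

1. Load the complete mixture with each synthetic target alone at 1 ng/µL. Run a no-target cartridge for comparison.

2. If adenovirus lights the RNA channel, repeat without TccCas13a. A signal that remains implicates AapCas12b. If it disappears, investigate contamination or cross-activation of Cas13a.

3. If AapCas12b is responsible, give it a poly(T) DNA reporter and move Giardia to HheCas13a with a poly(U) reporter. AapCas12b spares poly(U), and each of these enzymes cuts only its own reporter.

4. HheCas13a may give no usable signal in a one-pot reaction. Screen Giardia primers and guides, confirm detection in the cartridge, and repeat step 1.

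5. In the revised layout, you can assign the faecal marker to TccCas13a and the mixed-base reporter. AapCas12b still lights that channel, so read it only when adenovirus is negative. An adenovirus positive must itself be acceptable as evidence of a valid sample. TccCas13a also cuts poly(U), so keep that reporter low to reduce leakage into the Giardia channel, and run the marker alone to see how much remains.

6. Start with 80 nM of each enzyme–guide complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter at 56 °C. Allow one hour for synthetic DNA or two hours for 10 ng of purified cellular DNA.

7. Validate crude concentrates, as well as trace Giardia against a large excess of adenovirus target. Return to step 1 after any change of buffer, temperature or Cas12 enzyme.

Hold the bulk order until the single-target runs are done. Keep your original pair if the channels stay separate, and rebuild around HheCas13a if AapCas12b cuts your RNA reporter.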